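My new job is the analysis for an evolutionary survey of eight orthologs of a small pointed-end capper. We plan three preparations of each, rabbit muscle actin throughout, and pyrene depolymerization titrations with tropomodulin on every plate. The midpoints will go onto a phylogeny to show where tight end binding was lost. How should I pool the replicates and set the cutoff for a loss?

Before pooling anything, I notice that one functional readout is standing in for binding. Where traffic runs both ways, an inhibitor may restrict inward and outward movement at quite different doses. Replicating one measurement reveals nothing about the other.

Our plates would see only subunits coming off. An ortholog that retains them poorly but blocks incoming actin well would be scored as a loss, and I'd draw an evolutionary event that might never have occurred.

Some cappers do behave this way, for reasons unknown, inhibiting growth at doses about 100 to 250 times lower than shrinkage. Looking 60-fold weaker than tropomodulin on our plates is therefore compatible with matching it in elongation. With evidence from just one family, I can't predict which orthologs, if any, will split.

So I'll request a second titration for each, and for tropomodulin, from low nanomolar upward: seeds of 0.8 µM F-actin with 8 nM capping protein, then 2 µM monomer, 8% labeled. I'll fit each preparation separately and pool only within assays. Depolymerization gives a half-maximal inhibitory concentration, and elongation an apparent dissociation constant. Only orthologs weak in both will be flagged as possible losses of binding.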